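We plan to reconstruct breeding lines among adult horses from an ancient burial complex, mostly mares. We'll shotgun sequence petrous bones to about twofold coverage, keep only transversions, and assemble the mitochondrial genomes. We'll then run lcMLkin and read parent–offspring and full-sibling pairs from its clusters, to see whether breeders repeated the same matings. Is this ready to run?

Postmortem deamination needn't hold you up, since you are keeping only transversions. However, you are distinguishing two arrangements of shared DNA through a total that doesn't record arrangement. Scattered false differences and long, truly unshared stretches can add up to the same figure, so the total alone cannot vouch for the label.

Here the total is k0, the fraction with no allele identical by descent. A mare and her adult daughter share mitochondria just as full sisters do. If their k0 were inflated, you would infer that a stallion and dam had been paired twice when you actually had successive generations.

In ancient humans, lcMLkin can put parent and child in the sibling cluster even with over 500,000 SNPs apiece. The evidence is slight and the cause unknown, so for horses this is a suspicion, but I would add a check on every first-degree pair before calling the plan ready.

Estimate the average pseudo-haploid mismatch, b, from unrelated horses at the site. Plot each pair's rate along the autosomes, enlarging 1 Mb windows until sqrt(p(1−p)/n), for rate p and n SNPs, is well under 0.25b. Dam and daughter should remain near 0.75b, whereas sisters should also have long runs at b and 0.5b. Add an analysis of shared segments if you can validate imputation and segment calling for horses, since human ancIBD settings may not transfer. Inspect runs of homozygosity too, because close breeding alters these expectations, and leave ambiguous pairs out of your count of repeated matings.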